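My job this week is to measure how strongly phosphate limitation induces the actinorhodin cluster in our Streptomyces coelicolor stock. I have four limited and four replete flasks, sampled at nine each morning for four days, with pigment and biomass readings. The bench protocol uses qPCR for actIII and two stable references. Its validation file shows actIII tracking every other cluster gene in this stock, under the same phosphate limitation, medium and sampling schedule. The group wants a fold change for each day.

Before setting up plates, I should decide whether actIII can speak for the cluster. A lone marker is risky when the only argument for it is that the genes sit together or share a transcript. Internal promoters, early termination and uneven RNA decay can give neighbors different responses. With an untested strain or treatment, I would assay every gene.

Here the validation file settles it. The marker has been shown to follow the other genes in my stock, under my treatment, over my sampling window. Repeating the full panel would spend cDNA on a question already answered, so I'll follow the bench protocol.

1. I'll run actIII and both references on every sample, with no-template and no-reverse-transcriptase controls. I'll check the melt curves and confirm that efficiencies are close to 100%.

2. I'll average technical wells, then subtract the mean reference Cq from the actIII Cq. That leaves one ΔCq per flask per day.

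3. For each day, I'll subtract the mean limited ΔCq from the mean replete ΔCq. This is the log2 fold change, and raising two to that power gives the number the group wants.

4. To get confidence intervals, I'll fit ΔCq against phosphate, day and their interaction, with a random effect for flask because each was sampled repeatedly. My replication is four flasks per condition, however many wells I fill.

5. I'll plot the estimates next to pigment per unit biomass and the growth curves, allowing for pigment to appear later than the transcript.

The report will present this as induction of the cluster, measured through actIII, and will point to the validation file. If an interval is wide, I'll call that day's estimate uncertain. No additional primers are needed, so I can book the machine for tomorrow.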